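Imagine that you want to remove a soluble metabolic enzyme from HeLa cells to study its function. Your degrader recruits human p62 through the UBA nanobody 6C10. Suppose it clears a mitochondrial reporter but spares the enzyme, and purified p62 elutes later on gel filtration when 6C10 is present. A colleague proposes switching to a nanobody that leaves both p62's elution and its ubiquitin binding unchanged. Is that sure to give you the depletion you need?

No. It is the right thing to try first, but it is not a proven fix.

Consider what goes wrong with your present construct. Although p62 assembles through PB1, 6C10 breaks up its oligomers from the distant UBA domain. That is why the protein elutes later. Recruited p62 has to oligomerize to clear soluble cargo, while a mitochondrion supplies a scaffold that partly substitutes. Lost assembly is therefore the likely reason your enzyme survives. But 6C10 also blocks ubiquitin binding, which could be responsible instead. You want a replacement that spares both, and even then you have to show that it works.

Start by verifying assembly across a titration. Mix 12.5 µM p62 with zero to eight molar equivalents of the candidate, and leave it for two hours at 4 °C. Inject 10 µL onto a Superdex 200 5/150 column at 0.3 mL/min. For comparison, run the candidate alone and the assembly-defective K7A/D69A mutant at 50 µM.

Next, put every fraction on a gel, and rule out precipitation and cleavage. You want to see the candidate together with p62 in the void, because an unchanged trace could simply mean that nothing bound. Intact p62 arriving later means disruption again. Confirm ubiquitin binding separately.

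Then move into cells. Use soluble, multimerized, self-oligomerizing and mitochondrial mCherry-GFP reporters, and score red-only puncta and protein loss at 72 hours. Include p62 fused directly to your targeting module, and test the enzyme too. If that fusion succeeds where the new degrader fails, the cargo is degradable and the binder is still limiting. Finally, use p62 and ATG5 knockouts to confirm that clearance requires both.

So make the switch, but start your functional experiments only once you have measured loss of the enzyme itself.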